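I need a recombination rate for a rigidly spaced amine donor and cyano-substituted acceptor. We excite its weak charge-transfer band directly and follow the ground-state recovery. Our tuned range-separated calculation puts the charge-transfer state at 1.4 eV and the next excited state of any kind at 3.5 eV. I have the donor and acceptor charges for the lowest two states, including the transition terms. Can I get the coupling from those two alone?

Yes, ordinary two-state fragment charge difference should suffice. It can badly exaggerate recombination when a charge-transfer state mixes with local excitations a few tenths of an electronvolt away. Your nearest other excited state is 2.1 eV higher, so that crowding is absent. What reassures me is the distance of both states from all the others.

Form the donor-minus-acceptor charge matrix Δq and evaluate

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²],

using ΔE = 1.4 eV and charges from that same calculation. Next, relax both states with state-specific solvation to obtain the driving force, and evaluate the reorganization energies. Provided the coupling is weak and the states are localized, put these into the Marcus–Levich–Jortner expression.

Reports differ on how much additional states matter, so check the answer against your recovery time. If they disagree, look first at the driving force and reorganization energy, because modest errors in either can change an inverted-region rate considerably.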